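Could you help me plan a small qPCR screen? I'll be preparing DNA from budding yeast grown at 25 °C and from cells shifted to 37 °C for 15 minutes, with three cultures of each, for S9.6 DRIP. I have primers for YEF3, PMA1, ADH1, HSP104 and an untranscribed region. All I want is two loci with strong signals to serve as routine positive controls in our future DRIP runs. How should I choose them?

DRIP reports the hybrids that remain in extracted DNA and that the antibody recovers, which need not be all those in the cell. That matters when someone asks whether hybrids form at heat-shocked HSP104. They probably do, yet DRIP shows no induction there, and that question calls for crosslinked immunoprecipitation of tagged RNase H1 with a binding-deficient control.

You only want loci that perform well in DRIP itself. Any hybrid it misses would be useless as your positive control, so the ordinary assay is exactly the right screen.

1. Check each primer pair on a dilution series of genomic DNA, looking for a single product and near doubling per cycle.
2. Extract DNA gently from all six cultures. Fragment it as you will in future runs, making sure that any restriction enzymes leave your amplicons intact.
3. Divide each preparation in two. Digest one half with RNase H and incubate the other in the same buffer without enzyme.
4. Save a measured input from each half. Precipitate the remainder with S9.6, keeping the amounts of DNA and antibody constant.
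5. Wash, elute and purify the DNA, then amplify all five regions from inputs and precipitates.
6. Calculate percent input as 100 × f × 2^(Ct input − Ct IP), where f is the amount saved as input divided by the amount used for precipitation, and the final volumes are equal.
7. Rank the genes by recovery above the untranscribed region, loss of signal on digestion and agreement between cultures.

YEF3 is a good starting candidate, since DRIP detects hybrids there. Rank each temperature separately, because heat shock changes transcription widely and a control has to work under the conditions in which you use it. If HSP104 is blank, simply cross it off. Adopt the two loci with the strongest reproducible, RNase H-sensitive signals.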